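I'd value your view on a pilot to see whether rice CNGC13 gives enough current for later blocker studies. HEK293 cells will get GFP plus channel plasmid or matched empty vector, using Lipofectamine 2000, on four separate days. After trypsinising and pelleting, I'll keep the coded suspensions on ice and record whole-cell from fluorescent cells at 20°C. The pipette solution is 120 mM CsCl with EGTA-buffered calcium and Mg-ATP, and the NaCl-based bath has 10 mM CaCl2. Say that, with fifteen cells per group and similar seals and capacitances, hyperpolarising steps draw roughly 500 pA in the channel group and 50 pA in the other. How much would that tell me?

Let's put sizes on this. Assuming a step to about −100 mV, our extra 450 pA represents roughly 4.5 nS, or 30 pA/pF in a 15 pF cell.

Could leak or host channels supply that? A 2 GΩ seal passes 50 pA, about our control value, whereas 500 pA needs about 200 MΩ. We would need tenfold worse leak in just one group, despite similar seals. Lipid, GFP, trypsin and ice are shared, so the control already measures their contribution, and internal caesium suppresses most potassium current. Expression could specifically recruit a host channel, but that is a less likely explanation than the channel we added.

Does anything run out? If calcium carried all 500 pA, roughly 2.5 fmol would enter per second, or about 1 mM per second in a 2 pL cell. Several millimolar EGTA can handle brief steps, although repeated multi-second ones could outrun replenishment and recruit calcium-activated currents. Sodium may also carry part of the current, reducing that load. Meanwhile, 10 MΩ of series resistance costs us only about 5 mV, which cannot create a tenfold difference.

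We would therefore have good evidence of a CNGC13-dependent inward current large enough for blocker studies. Half block would remove about 225 pA, well above background. We haven't established calcium selectivity, which needs ion substitution, but we can proceed using short, spaced steps, a vehicle time course to track rundown, and the same blockers on empty-vector cells.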